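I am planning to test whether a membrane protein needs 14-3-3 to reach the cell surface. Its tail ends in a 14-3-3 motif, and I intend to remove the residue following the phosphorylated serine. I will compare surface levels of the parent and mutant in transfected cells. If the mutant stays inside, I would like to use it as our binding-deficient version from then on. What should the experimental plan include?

Include direct measurements of binding and phosphorylation, because a mutant that stays inside may still bind well. In human TASK-3, this deletion removes most surface expression and impairs phosphorylation, yet the phosphopeptide binds most isoforms at low micromolar concentrations. Your motif needs its own numbers.

First, order labelled synthetic phosphopeptides for the parent and deletion, plus an unphosphorylated control. Measure fluorescence polarization with 10 nM peptide and 1 nM to 100 µM 14-3-3, running the peptides side by side. Use several isoforms, since sigma alone misses the TASK-3 mutant's binding. A Kd of 3 to 25 times the parent's is only a first guess for spacing your points.

Second, run parent, deletion and serine-to-alanine constructs from cells on one Phostag gel, with and without phosphatase.

If the deletion is underphosphorylated, compare it with the parent in a short kinase reaction, and take its affinity only from the titration. If phosphorylation is normal, examine binding to other partners, such as COPI, alongside 14-3-3. Should the phosphopeptide still bind, report its affinities and drop the knockout label. Otherwise, use it as a nonbinder for the isoforms tested.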